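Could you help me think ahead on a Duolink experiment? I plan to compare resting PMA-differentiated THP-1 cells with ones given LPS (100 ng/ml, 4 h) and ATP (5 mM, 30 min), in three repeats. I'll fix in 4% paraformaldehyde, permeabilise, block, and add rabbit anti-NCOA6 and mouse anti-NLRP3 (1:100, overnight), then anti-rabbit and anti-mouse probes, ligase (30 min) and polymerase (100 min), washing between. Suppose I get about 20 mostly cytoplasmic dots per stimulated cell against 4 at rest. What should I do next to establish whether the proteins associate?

I first wonder whether the probes could make dots by sticking to cells or sharing one primary. They are species-specific, and a dot needs both, so I expect little background from this. It would also have to rise fivefold on stimulation, which seems unlikely. Single-primary controls in stimulated cells would show it.

The primaries could also bind THP-1 Fc receptors, but those are present at rest too, and blocking should limit this. Fixation and permeabilisation are shared by both groups and give no obvious reason for the rise.

LPS does more than prepare the response to ATP, since it also raises NLRP3 abundance and therefore chance encounters. That could contribute, although explaining everything would take roughly fivefold more local protein, and PMA-treated cells already express appreciable NLRP3.

I would provisionally read the result as increased proximity, within roughly 40 nm. Next I would repeat it with Fc block, single-primary and matched IgG controls, and knockdown of each protein, adding an LPS-only arm and measuring both protein levels. More dots after ATP at unchanged abundance would support activation-dependent association. I would then do reciprocal co-immunoprecipitation to establish a shared complex, using purified proteins only if I wanted to claim direct binding.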